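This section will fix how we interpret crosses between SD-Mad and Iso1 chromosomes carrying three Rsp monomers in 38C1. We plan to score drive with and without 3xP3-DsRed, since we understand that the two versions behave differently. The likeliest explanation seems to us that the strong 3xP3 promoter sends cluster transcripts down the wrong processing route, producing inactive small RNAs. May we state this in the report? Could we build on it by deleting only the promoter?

We will neither state that mechanism as fact nor base the design on it. The effect itself is firm. The marked insertion raises testis Rsp small RNAs and leaves drive unchanged, whereas the same insertion without the cassette weakens SD-Mad drive. Promoter-driven misrouting is plausible but unproven, as is inactivity of the RNAs. Another part of the cassette could be responsible, in which case a promoter deletion would leave the masking in place.

Accordingly, Cre will remove the entire loxP-flanked cassette, and PCR will verify that the monomers remain and the marker does not. Three separately derived lines will be scored in a common background with the marked allele, Cre-exposed Iso1 and an empty insertion lacking the marker.

Kipferl knockout also weakens SD-Mad drive, but it affects other repeats and gives no consistent rise in testis Rsp piRNAs. It will count as support only if replicated sequencing finds a rise in testes of our genotype.

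The report will say that the cassette masks suppression, offer the promoter as one possible reason, and draw its conclusions from fully excised alleles.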